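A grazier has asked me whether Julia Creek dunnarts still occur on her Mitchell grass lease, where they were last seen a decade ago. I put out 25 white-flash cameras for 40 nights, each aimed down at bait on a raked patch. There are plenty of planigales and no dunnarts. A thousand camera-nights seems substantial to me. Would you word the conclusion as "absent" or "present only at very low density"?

I would use neither. Your cameras can attract planigales while largely missing an established dunnart population. Expect something like a tenfold lower nightly detection rate than with Elliott box traps. Avoidance of the flash or raked ground might explain this, but that is untested.

Judge your effort by how often this setup records this species where it is known to live. Divide independent dunnart events there by working camera-nights to get p, then compute P = 1 − (1 − p)^1000. Taking 0.0005 as a rough guide gives about 40%, so you would miss residents more often than find them. Put Poisson limits on the reference count and quote the resulting range too.

Tell the grazier that the survey was inconclusive. Return in the cool, dry season with 100 Elliott traps at 50 m spacing, baited with peanut butter and bacon, for seven nights. Cover further sites and sessions if they catch no dunnarts. Should rats fill the traps, reconsider cameras.

The evidence is narrow and other teams' findings vary, so confirm the rates by alternating both methods on an occupied grid, lifting camera bait whenever traps are open.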